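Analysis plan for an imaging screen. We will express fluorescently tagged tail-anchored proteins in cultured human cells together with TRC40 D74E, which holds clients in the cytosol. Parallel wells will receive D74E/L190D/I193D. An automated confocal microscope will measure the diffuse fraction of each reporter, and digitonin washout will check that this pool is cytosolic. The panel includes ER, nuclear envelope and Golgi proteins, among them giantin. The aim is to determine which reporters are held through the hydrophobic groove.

Restored localization with L190D/I193D will support ordinary groove binding. Failure to recover will remain unclassified, because the aspartates can change which segments the groove accepts. Before imaging, we will flag reporters with a central transmembrane histidine, such as giantin, as likely to stay diffuse. This predictor rests on few proteins.

We will also include D74E/L190K/I193K and compare cells with similar TRC40 expression. Recovery only with lysines will suggest charge-sensitive groove binding. Persistent trapping with both mutants will suggest another binding mode. Bait-normalized co-immunoprecipitation will check either assignment.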